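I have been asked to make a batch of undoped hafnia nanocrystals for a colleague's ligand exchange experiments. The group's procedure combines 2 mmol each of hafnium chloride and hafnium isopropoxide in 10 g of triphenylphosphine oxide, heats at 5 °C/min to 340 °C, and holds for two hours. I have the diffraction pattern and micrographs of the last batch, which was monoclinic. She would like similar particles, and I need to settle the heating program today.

Does the ramp matter here? It would in trioctylphosphine oxide, where gradual heating produces monoclinic rods, and getting tetragonal dots means tipping the mixed solids into solvent already at 340–390 °C. Our solvent, though, is triphenylphosphine oxide. That gives monoclinic prisms either way, and hot addition makes essentially no difference to their size or shape. I would gain nothing by opening a very hot flask. I will combine everything under argon, run the usual ramp and hold, and compare the diffraction pattern and micrographs with those of the previous batch.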